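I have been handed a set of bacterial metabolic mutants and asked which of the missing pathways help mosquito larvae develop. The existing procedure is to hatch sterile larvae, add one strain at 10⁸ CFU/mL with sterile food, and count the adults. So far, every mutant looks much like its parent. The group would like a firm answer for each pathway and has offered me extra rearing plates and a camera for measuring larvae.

Before I use the camera, I should ask whether these bacteria ever needed the pathways. A heavy inoculum grown in rich broth probably arrives carrying nutrients that it would otherwise have to make from the larval food. More plates and finer measurements would leave that supply in place. A small inoculum has to build its biomass from the diet, so dose is the first thing I will change.

First, I will run every mutant and its isogenic parent at about 10³ and 10⁸ CFU/mL in the same experiment, with equal food and uninoculated controls. I will wash the cells and plate them to verify the doses.

Second, the parent must support development reliably at the low dose. If it does not, I will titrate upwards to the lowest dose that works.

Third, I will house sterile first instars individually and record adults, stalled larvae and deaths daily for 14 days, starting with five independent replicates.

Fourth, I will count viable bacteria in the water over time and in fourth instars, especially at the low dose. Without those counts, I could mistake poor growth or colonisation for a metabolic contribution.

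Fifth, I will fit the binomial mixed model adult ~ strain * dose + (1 | replicate) and compare each mutant with its parent within each dose, correcting for multiple comparisons.

Fewer adults with normal counts will point to a metabolic contribution, and recovery at the high dose will indicate masking. I will confirm any hit by complementation. I will call a pathway dispensable only if its low-dose confidence interval excludes a meaningful loss, and I will state the dose and diet.

The evidence for masking is narrow, covering fatty acid degradation in one host on fish food. The mechanism is inferred and the threshold dose is unknown, so my paired doses must show whether it applies here.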